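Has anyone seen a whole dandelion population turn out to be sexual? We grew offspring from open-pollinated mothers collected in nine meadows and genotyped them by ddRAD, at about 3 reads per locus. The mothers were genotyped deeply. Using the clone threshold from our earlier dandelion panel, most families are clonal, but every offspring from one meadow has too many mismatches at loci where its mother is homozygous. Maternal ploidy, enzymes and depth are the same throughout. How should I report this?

Report those families as unclassified until you know whether their mothers would pass your threshold themselves. With shallow reads, whether from ddRAD or whole genomes, the score includes background error. Some genotypes have enough of it to imitate paternal alleles, and matching ploidy, chemistry and depth does not rule that out.

Take one to three aliquots of each mother's DNA through digestion, ligation and sequencing at the offspring's depth. Thinning her existing reads would skip the variation introduced by making a library. Compare each aliquot with her deep genotype, scoring homozygous and heterozygous loci separately, and inspect the results mother by mother.

If that meadow's aliquots score with everyone else's, the shared threshold stands and outcrossing is credible. If they score low, fit separate fifth-percentile cutoffs for that group, allowing for true clones scoring slightly lower at heterozygous loci. Offspring that resemble the aliquots give you no evidence of foreign alleles.

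How often this happens is unknown, and adjusted cutoffs can still miss clones, so also run flow cytometry on leftover seeds.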